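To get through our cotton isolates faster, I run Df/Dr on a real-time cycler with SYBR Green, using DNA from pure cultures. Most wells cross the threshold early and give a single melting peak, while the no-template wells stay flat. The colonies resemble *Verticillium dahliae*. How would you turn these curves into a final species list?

Use the curves only to shortlist candidates. These primers can also amplify *Gibellulopsis nigrescens*, a lookalike found on cotton, along with *V. isaacii* and some *V. longisporum*. Fluorescence detection adds no primer specificity, and one melting peak does not establish whose DNA was copied. For each isolate you list, sequence the ITS1/ITS4 product and require it to group with *V. dahliae* among vetted references covering both genera. Follow with A1f/A1r to eliminate *V. longisporum*. The cross-reaction is little studied and may vary with conditions, so add a known *G. nigrescens* well.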